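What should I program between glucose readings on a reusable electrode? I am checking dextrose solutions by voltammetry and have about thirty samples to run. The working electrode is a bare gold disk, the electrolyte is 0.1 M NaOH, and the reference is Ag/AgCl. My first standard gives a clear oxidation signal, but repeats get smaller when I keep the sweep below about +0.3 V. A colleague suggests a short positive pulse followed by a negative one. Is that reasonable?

Shrinking signals like these arise because glucose reacts directly on gold and leaves adsorbed products on the sites needed for the next reading. Your restricted sweep does little to remove them. Briefly forming gold oxide clears the residues, and reducing the oxide restores active metal.

There is a similar-looking case where positive holds are a poor choice. On Pt/Ni electrodes in neutral solution, platinum supplies local hydroxide while nickel oxidizes the sugar. Even 0 to +0.2 V worsens reuse there, possibly by retaining gluconate on oxidized nickel, so one starts with −0.2 V for a minute. Your disk is bare gold, with no nickel to retain anything. Your colleague's conventional approach is right.

1. Polish and rinse the disk, then cycle it in fresh 0.1 M NaOH until the oxide formation and reduction features repeat.
2. Before each reading, apply about +0.75 V versus Ag/AgCl for 0.2 s to oxidize the residues.
3. Step to about −0.15 V for 0.4 s to reduce the oxide, which is much less active toward glucose than the metal. Check on your blank voltammogram that this potential lies negative of the oxide reduction peak.
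4. Record your usual sweep. Keep mixing, waiting time and scan rate identical for every solution, because the pulses also consume some nearby glucose.
5. Repeat your highest standard several times. If the current still falls, lengthen the pulses slightly or apply several pairs. Use the mildest treatment that gives steady currents, since repeated oxidation slowly wears gold.
6. Run a blank and standards with that same sequence, and fit blank-subtracted current against concentration over the linear range.
7. Dilute the samples into that range at the same NaOH concentration, read them from the line, and multiply by the dilution factor.

Include a check standard every few samples, and confirm that a blank after your highest standard returns to baseline.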